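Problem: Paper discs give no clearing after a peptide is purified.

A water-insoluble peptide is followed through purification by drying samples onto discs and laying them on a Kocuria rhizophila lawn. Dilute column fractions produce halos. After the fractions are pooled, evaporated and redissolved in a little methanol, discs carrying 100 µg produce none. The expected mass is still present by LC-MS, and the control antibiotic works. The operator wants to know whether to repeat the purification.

Dilute the product and test it again before discarding it. A hydrophobic peptide can inhibit well at a low load and give no zone at about tenfold more. Concentrating the fractions may have carried the dose beyond the active range, in which case loading extra material will not help. A simple solubility ceiling would only make the halo stop growing, because a saturated solution keeps supplying compound.

1. Prepare discs carrying 0.05, 0.5, 5, 50 and 100 µg from the suspect stock. This broad span is the essential step. Apply the same volume to each, record the concentrations, and dry them identically, along with a solvent-only disc.
2. If any inhibit, test roughly twofold intervals above and below the strongest. Pay particular attention to the gap between the heaviest working load and the first failure above it.
3. Set the discs far enough apart for the biggest halo seen, with some clearance. It may belong to an intermediate load.
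4. Place a 100 µg disc and a working dilution of the same stock on one plate. If the weaker disc alone inhibits, neither degradation nor an unresponsive lawn accounts for the failure, and the batch is still active.
5. Chart all loads, including those without halos. Record the minimum active, optimal and maximum active loads, and fit no rising or plateau model across a fall.
6. Test related peptides near that optimum first, but cover the entire span before rejecting one.

To explore a fall, inspect for deposits and read every concentration of a broth series. Sustained inhibition at the top would point toward a delivery problem on the plate, without proving it.

Support for this effect is limited and comes from agar wells, and its mechanism is unknown. Step 4 shows whether it occurs with your discs. If all loads are blank, go on to investigate loss of the active component during purification.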